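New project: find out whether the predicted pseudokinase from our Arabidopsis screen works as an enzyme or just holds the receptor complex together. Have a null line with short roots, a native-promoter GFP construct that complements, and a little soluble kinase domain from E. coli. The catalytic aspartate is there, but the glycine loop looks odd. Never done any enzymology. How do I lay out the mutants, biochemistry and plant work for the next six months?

Build the project around whether kinase-dead versions rescue the short roots, and start those plants now, because they are the slow part. An odd glycine loop alone doesn't rule out activity.

In month one, make two mutants in both your GFP and bacterial constructs: the catalytic HRD aspartate to asparagine, which cripples catalysis but usually preserves ATP binding, and the conserved beta-3 lysine to glutamate, which disrupts the ATP site. Dip the null with both, alongside wild type.

During months two and three, purify the domains identically. Incubate 1 to 2 µg with 50 µM ATP plus gamma-32P tracer and myelin basic protein for 30 minutes at 25°C, trying 10 mM magnesium and manganese separately. Include a known active kinase and, ideally, the partner receptor's inactivated cytoplasmic domain as a substrate. Trust only signal that disappears in your mutants. Without radioactivity, use ATPγS with thiophosphate ester antibody detection. Check folding and ATP binding by thermal shift, which needs little protein.

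In months four to six, measure roots in at least three independent T2 lines per construct with comparable expression, and check localisation and receptor co-immunoprecipitation.

Rescue by both mutants with an intact complex supports a scaffold role, even if the domain has some activity. Failure of a stable, complex-forming aspartate mutant points to catalysis. If only the lysine mutant fails, suspect an ATP-dependent conformation or poor stability.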